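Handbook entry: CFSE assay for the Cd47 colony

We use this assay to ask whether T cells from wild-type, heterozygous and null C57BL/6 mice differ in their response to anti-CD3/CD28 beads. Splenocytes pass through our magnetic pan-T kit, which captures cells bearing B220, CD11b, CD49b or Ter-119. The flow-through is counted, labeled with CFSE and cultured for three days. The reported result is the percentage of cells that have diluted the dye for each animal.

Stain every preparation for CD3, CD4, CD8 and NK1.1 twice, once before CFSE labeling and again when the culture ends. Immature NK cells can lack all of the kit's targets, so they enter the flow-through, and null spleens contain more of them. Matching total counts therefore shortchanges null wells of T cells. The NK cells also divide, probably on IL-2 from the T cells, and null NK cells divide more.

1. Reserve cells from each flow-through, plus some unfractionated spleen. The latter supplies a clear NK population for placing the gate.
2. Block Fc receptors, then add a viability dye and the four antibodies. Include CD122 or NKp46 if there is room. DX5 cannot substitute, since it detects the CD49b that these cells lack.
3. Report CD3+, CD4+ and CD8+ frequencies among all live singlets. Starting from a CD3 gate would hide the contaminants.
4. Gate CD3−CD4−CD8− events and their NK1.1+ subset, and compare both across genotypes as percentages of live singlets. Follow up a large NK1.1-negative remainder, which could contain CD122+ precursors or other lineages.
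5. Divide the desired T-cell number by the CD3+ fraction to get the live cells to seed. This matches T-cell input, although the NK cells remain.
6. If carryover is unequal, consider adding anti-NK1.1 to the depletion or sorting CD4+ and CD8+ cells. Process all genotypes alike and measure purity again. Anti-NK1.1 also removes NKT cells and leaves NK1.1-negative precursors.
7. On day three, restain and score CFSE in NK1.1-negative CD4+ and CD8+ cells. Stimulation makes CD3 too dim to rely on alone.
8. Compare this with the ungated result, and confirm any genotype effect with purer cells, because excluded events still shared the well.

Evidence for the carryover is limited, and neither its effect on the assay nor these remedies have been quantified. Measure it in each genotype, including heterozygotes, and whenever the kit changes.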